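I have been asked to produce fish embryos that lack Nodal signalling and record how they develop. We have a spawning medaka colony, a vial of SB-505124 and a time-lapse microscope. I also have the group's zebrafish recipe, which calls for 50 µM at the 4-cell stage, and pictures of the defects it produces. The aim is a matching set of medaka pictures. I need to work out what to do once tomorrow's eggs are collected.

That 4-cell start was written for zebrafish, and my eggs are medaka, which are reported to disintegrate if they get this drug before the blastula stage. Copying it could leave me nothing to photograph. I will wait until I see blastulae, about 6–8 hours after fertilization at 28 °C, then add just 7.5 µM before gastrulation and leave it in. I expect intact embryos with missing somites, severe nervous system defects and often cyclopia. The evidence is thin, so I will keep solvent-treated siblings and count disintegration separately from defects.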